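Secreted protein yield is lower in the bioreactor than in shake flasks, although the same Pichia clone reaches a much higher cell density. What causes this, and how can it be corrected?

The likeliest cause is proteolysis, because dense cultures release more proteases and basal salts lack the peptone that protects the product in flasks. Poor induction comes next.

To distinguish the causes, incubate good flask product with cell-free reactor supernatant overnight at process temperature and pH, with and without protease inhibitors. Blot these alongside a time course of reactor supernatants and pellets.

- Loss prevented by inhibitors indicates proteolysis. Induce at 20 to 25 °C, add 1% casamino acids and harvest earlier.
- Stable added product but little expression suggests poor induction. Exhaust the glycerol first, ramp methanol gradually and hold dissolved oxygen above 20%. Oxygen should rise within about a minute of pausing a limiting feed. If it doesn't, methanol is probably accumulating. Mut-slow strains need much lower feeds.
- Product inside the cells suggests overloaded folding or secretion. Lower the temperature and feed rate, then consider coexpressing PDI.
- Product recoverable by washing the pellet suggests precipitation or adsorption. Try half-strength salts and a pH away from its isoelectric point.

For the next run, I'd use half-strength salts with casamino acids, match the flask pH (usually 6) and induce at 24 °C. Control foam too, since it can denature protein. Diluting the salts shrinks the nitrogen reserve even with ammonia pH control, and running short may trigger sudden proteolysis, so check ammonium in your time course. At one-fifth strength, include about 5 g/L ammonium chloride from the start. If degradation persists, move to a protease-deficient strain or run the flask's complex medium in the reactor at moderate density.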